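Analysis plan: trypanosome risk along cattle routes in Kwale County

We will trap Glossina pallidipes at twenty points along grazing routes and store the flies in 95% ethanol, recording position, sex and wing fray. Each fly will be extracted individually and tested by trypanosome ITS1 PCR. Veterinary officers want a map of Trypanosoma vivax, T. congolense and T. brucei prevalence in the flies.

We will extract only the head plus proboscis, using a new blade and dish for each fly. Whole-fly extracts may overstate infection, because PCR also detects parasites that were merely swallowed. Bench experience puts detection after an infected meal at up to eight days in abdomens but only about one in heads. Since wild flies feed about three or more days apart, heads should give fewer meal-derived positives. For each trapping point and trypanosome species, we will divide positive heads by heads successfully tested and label the map "Proportion of flies with parasite DNA detected."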